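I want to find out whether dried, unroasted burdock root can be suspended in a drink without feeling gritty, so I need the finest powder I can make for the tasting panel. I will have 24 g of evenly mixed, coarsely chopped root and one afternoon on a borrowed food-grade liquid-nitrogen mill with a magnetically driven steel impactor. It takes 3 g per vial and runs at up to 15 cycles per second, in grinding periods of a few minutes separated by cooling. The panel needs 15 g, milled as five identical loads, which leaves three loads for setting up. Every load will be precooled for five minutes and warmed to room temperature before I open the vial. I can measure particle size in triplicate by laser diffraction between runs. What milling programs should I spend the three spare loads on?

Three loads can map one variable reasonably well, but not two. Before choosing duration as that variable, I should ask whether the fastest rate really grinds best. The impactor is driven by a reversing magnetic field, and at 15 cycles per second it has only a thirtieth of a second to cross the vial through the root. If the field reverses before it arrives, I could get more blows but weaker ones. Fibres that survive weak blows might survive any number of them, so a series of durations could level off at a coarse powder without showing me why. Very slow running gives few impacts, which means the best rate may lie in between.

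I'll spend the loads on 10, 12 and 15 cycles per second, each with four three-minute periods and one-minute cooling pauses. That is 20 minutes per load including precooling, or under three hours for all eight. I'll compare D90 as well as mean size, since the panel will feel the coarse tail, and mill the five panel loads with the finest program. I can't say which rate will win, but the maximum is too uncertain to assume.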